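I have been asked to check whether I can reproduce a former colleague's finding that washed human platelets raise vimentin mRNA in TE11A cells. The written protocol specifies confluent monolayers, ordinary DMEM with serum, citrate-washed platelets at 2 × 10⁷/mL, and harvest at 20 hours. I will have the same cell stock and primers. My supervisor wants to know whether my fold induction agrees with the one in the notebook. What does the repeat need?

This is a system in which the medium deserves a moment's thought. With confluent TE11A cells in serum-containing DMEM, ordinary medium understates the vimentin mRNA response to platelets. Adding 2 mM EGTA just before the platelets strengthens it, whereas more than 3 mM almost abolishes it. If I were starting a new project on these cells, 2 mM would be my default. If I had another line that seemed sluggish, I would compare calcium-equimolar EGTA with none on one plate before writing it off.

But my job is to repeat a particular result, and its protocol specifies ordinary DMEM. Adding EGTA would change the conditions being compared. A larger induction would then tell me little about whether the original value holds up. Platelets induce vimentin in these cells without EGTA, so there is a response to reproduce in the medium as written.

My steps are therefore these.

1. I will grow the same TE11A stock to confluence, with replicate platelet and no-platelet wells on one plate.
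2. I will wash the platelets in citrate as the protocol describes, and count them.
3. I will give all wells fresh serum-containing DMEM, with no chelator.
4. I will add platelets to a final 2 × 10⁷/mL, and give the controls an equal volume of the suspension buffer.
5. I will wait the full 20 hours. A same-day harvest at five hours would be too early for vimentin, besides departing from the protocol.
6. I will rinse off the platelets, extract RNA, and run qPCR with the original primers and normalization.
7. I will calculate induction over the no-platelet wells and set it, with its replicate scatter, beside the notebook value.

My report will describe the number as induction in ordinary DMEM. That is the quantity I was asked to reproduce, so I am following the protocol unchanged.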